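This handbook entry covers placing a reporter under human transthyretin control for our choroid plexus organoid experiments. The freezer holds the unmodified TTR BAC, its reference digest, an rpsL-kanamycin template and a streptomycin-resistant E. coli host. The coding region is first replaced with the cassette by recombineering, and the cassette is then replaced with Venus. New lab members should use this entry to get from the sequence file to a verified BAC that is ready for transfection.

The target is human TTR, where the cassette must point against the gene. Insertion along the gene fails to yield a stable intermediate here. The cassette's independent promoter and eventual removal make direction look irrelevant, but the bacteria must carry it in the meantime. Transcription into neighboring DNA is one possible explanation, though the cause is unknown.

1. **Fix the orientation before ordering anything.** Use the reversed design for TTR, because this choice matters more than how many colonies you pick. The evidence extends to no other locus or cassette, so build both orientations when adapting this entry to an untested gene.

2. **Design the primers.** Read the cassette from its promoter toward its kanamycin end. Writing 5′ to 3′, join the 50 sense bases just before TTR's start codon to the reverse complement of the cassette's final 24 bases. For the other primer, join the reverse complement of the 50 bases just after the stop codon to the cassette's initial 24 bases. This puts the kanamycin end nearest the TTR promoter.

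3. **Recombineer and screen in 96-well plates.** Pair an upstream flanking primer with an outward-facing primer in the kanamycin end, and a downstream flanking primer with one facing out of the promoter end. Require both products, since resistance does not prove correct insertion.

4. **Digest positives and run a pulsed-field gel.** Junction PCR misses distant rearrangements. At a new locus, absent or unstable clones despite working controls mean you should try the other direction before repeating a design.

5. **Electroporate verified DNA into fresh streptomycin-resistant cells.** Select for backbone and cassette, because modified and unmodified BACs can share a cell. Continue only if regrown clones keep their digest and streptomycin sensitivity.

6. **Restore recombineering and introduce Venus under streptomycin selection.** Venus must face in TTR's direction because it depends on the gene's promoter.

7. **Retransform once more.** This removes leftover intermediate. Repeat the digest, and sequence Venus and both junctions before banking the clone.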